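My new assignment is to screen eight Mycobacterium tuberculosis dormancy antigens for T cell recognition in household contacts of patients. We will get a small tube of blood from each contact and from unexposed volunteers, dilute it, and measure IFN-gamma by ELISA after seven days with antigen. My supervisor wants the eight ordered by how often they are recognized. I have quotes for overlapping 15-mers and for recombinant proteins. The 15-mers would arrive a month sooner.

The seven days decide this purchase. Dividing cells need continuing stimulation, and short peptides probably get digested in whole blood before they can supply it. I could save a month and then wrongly report good antigens as unrecognized. I will order all eight as proteins, since a ranking across formats would be unreliable. Peptides would suit an overnight assay or isolated mononuclear cells.

I will use 5 µg/mL in 1:10 blood. Endotoxin exposure is EU/mg × µg/mL ÷ 1,000, so I need preparations under 20 EU/mg to stay below about 0.1 EU/mL.

Medium and mitogen wells cannot tell me whether an antigen survived. I will add ESAT-6 protein as a known antigen, along with an irrelevant protein made the same way. After subtracting each person's background, I will set cutoffs from the unexposed volunteers.

Support for the peptide problem is slim, and other groups' experience is mixed. My first run will therefore compare ESAT-6 protein and peptides, overnight and at day seven, in sensitized and unexposed people, looking for peptide responses that appear only overnight.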